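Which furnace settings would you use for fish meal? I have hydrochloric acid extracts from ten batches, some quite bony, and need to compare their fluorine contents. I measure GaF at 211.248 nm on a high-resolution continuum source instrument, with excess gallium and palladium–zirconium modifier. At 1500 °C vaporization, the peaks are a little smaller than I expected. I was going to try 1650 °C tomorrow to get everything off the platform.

Try going down to about 1300 °C. Your reagents make GaF efficiently there, and turning up the heat gives dissolved bone more opportunity to interfere. Once calcium atomizes, it probably ties up fluorine as CaF, whose bond is almost as strong as GaF's. You could be about a fifth low by 1600 °C. Phosphate also absorbs over your line, increasingly so with heat, so a bigger peak might just mean more phosphate. Bony batches could end up misranked.

Tomorrow, keep pyrolysis near 500 °C and step vaporization from 1000 to 1600 °C using a standard and your boniest extract. Expect a sharp climb to around 1200 °C, followed by a gentle fall, and work just past the top. Test known fluoride with and without your calcium and phosphate loads, since there is little evidence on how well my estimate transfers.

Then dilute to around 0.1 mg/L, which also reduces suppression by your acid, and quantify by standard addition. If the background remains densely structured, dilute more, because additions cannot fix spectral overlap.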